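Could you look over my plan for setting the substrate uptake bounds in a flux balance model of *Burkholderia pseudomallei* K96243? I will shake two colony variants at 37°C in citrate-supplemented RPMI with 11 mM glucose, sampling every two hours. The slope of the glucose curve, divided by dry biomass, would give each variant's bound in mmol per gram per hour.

In these cultures, roughly 30–90% of the supplied glucose temporarily turns up in the medium as gluconate, although K96243 has no annotated glucose dehydrogenase. Your slope would therefore feed the model carbon that the cells have not consumed.

Quantify glucose and gluconate at every time point; one proton NMR spectrum gives both. Do this for each variant, because they can accumulate very different amounts. Add the two concentrations in mmol per litre, then divide the fall in that sum by the elapsed hours and mean dry biomass per litre. Set your bounds from that net rate.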